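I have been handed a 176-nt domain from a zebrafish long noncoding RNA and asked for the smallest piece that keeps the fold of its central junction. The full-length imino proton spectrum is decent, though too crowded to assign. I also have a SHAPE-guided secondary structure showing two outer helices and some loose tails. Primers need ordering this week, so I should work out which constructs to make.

Imino peaks come from protons protected from exchange, mostly by base pairing, so they report the pairs each construct actually forms. Any cut can free a strand to pair elsewhere, and a deeper cut can remove it again. If I stop at my first misfolded fragment, I may miss a shorter native one. Nor will SHAPE tell me which terminal nucleotide holds things together.

So I'll remove 10, 20, 30 and 40 nt from both ends, onward to the junction, comparing each spectrum with full length under identical conditions. Any clear new peak is suspect. Peaks that a shorter fragment retains in place count provisionally as core.

Then I'll recombine primers for asymmetric cuts, deliberately going shorter than the failures. Where neighbours bracket a change, even if both fail, I'll extend the shorter one nucleotide at a time, then try trimming its other end.

I want the shortest construct with every core peak and nothing new, confirmed by imino NOESY overlay. Evidence that single nucleotides often matter is thin, but my scan will show whether they do here.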